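A metabolic engineer who sees unconverted acid in a culture naturally assumes that a faster enzyme is needed. Yet where the acid becomes an alcohol by way of a reactive aldehyde, a far slower enzyme can give more product in the fermenter, possibly by sparing the cells an aldehyde overload.

A microbiologist may similarly assume that surplus sugar can do no harm. But the final density of a bifidobacterium fed one milk sugar can rise and then fall with concentration, for unknown reasons. The two cases share a humped response, with the obvious choice on its far side.

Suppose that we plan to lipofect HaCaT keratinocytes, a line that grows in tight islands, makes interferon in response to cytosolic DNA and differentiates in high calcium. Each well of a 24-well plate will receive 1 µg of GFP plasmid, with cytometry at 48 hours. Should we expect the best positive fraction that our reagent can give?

One ample dose cannot show which side of a hump we occupy, and beyond the top, more input costs output. Plasmid takes the place of enzyme activity or sugar, and expressing cells are the yield. If DNA sensing restrains expression, we would underestimate the reagent and perhaps discard it.

In PC-3 prostate cells, dropping from 1 to 0.1 µg at unchanged lipid substantially raises the positive fraction, probably by provoking weaker defences. For HaCaT this is only a suspicion. To settle it, compare 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate at one tolerated lipid volume, without carrier DNA. Count positive and viable cells at 24 and 48 hours. If less DNA does better, work at the low end of the plateau.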